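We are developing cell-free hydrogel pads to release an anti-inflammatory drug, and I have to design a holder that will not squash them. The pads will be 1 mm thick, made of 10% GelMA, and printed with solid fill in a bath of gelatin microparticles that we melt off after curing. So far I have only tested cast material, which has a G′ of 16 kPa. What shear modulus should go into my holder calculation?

Start with about 0.8 to 1.1 kPa, which is your cast value divided by 15 to 20, and make sure the holder tolerates something softer. Treat this as an order-of-magnitude input.

The bath probably leaves particles within the pad, and these become pores when melted. Selecting solid fill cannot exclude them. Treating the pad as a slightly diluted casting would give around 5 kPa, so you would underestimate its deformation under a small load roughly fivefold.

The divisor has not been established across inks and baths, so measure before machining. Prepare about three separate print runs, noting the pressure, with castings from the same ink. Remove the bath and test both on a rheometer using 8 mm discs, sandpaper-faced plates, 37 °C, 1% strain and 0.1 rad/s. Design around the softest run, since prints scatter more than castings.

Also soak pads for a day at 37 °C in your release medium and measure their dimensions. Their ratio of wet to freeze-dried mass may be about double that of castings.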